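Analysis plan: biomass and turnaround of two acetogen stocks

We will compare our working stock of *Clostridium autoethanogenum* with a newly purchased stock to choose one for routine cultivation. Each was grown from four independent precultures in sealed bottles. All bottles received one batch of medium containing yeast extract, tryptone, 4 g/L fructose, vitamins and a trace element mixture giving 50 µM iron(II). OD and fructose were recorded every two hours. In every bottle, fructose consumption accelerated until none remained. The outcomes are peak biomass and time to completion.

Both outcomes will be taken directly from the existing curves. Such values can reflect a nutrient shortage when complex ingredients alone supply the metals, in which case consumption typically levels off while sugar remains. This medium contains ample iron for its sugar load, along with other trace elements, and consumption accelerated to the end. We will therefore treat the batches as ending through carbon exhaustion, with no supplementation series.

For each bottle, peak biomass will be the highest blank-corrected OD. Completion time will be the midpoint between the last sample with detectable fructose and the first without it. Specific growth rate, a supporting measure, will be the slope of ln(OD) against time during exponential growth.

The independent preculture will be the unit of replication. We will plot all values and report differences between stocks with Welch 95% confidence intervals, noting the two-hour sampling resolution. We will keep the working stock unless the new one is clearly faster or reaches a higher density. Conclusions will apply to fructose growth in this medium in sealed bottles.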